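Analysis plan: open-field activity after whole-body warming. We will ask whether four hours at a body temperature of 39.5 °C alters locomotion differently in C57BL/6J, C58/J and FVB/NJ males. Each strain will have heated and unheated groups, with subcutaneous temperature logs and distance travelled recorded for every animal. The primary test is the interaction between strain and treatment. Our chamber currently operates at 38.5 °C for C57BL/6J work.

Groups will be matched on body temperature, since a common setting would confound strain with heat dose. C58/J, despite its lower resting temperature, overshoots 40 °C at 38.5 °C and requires about 5 °C less. That estimate is thinly supported, and we have none for FVB/NJ, so both strains will be piloted from 33.5 °C under veterinary stopping rules, including removal and cooling at 40.5 °C or distress. Increases of 0.5–1 °C will follow only plateaus below target. Settings will be fixed once individual traces remain within 39–40 °C throughout, and reported by strain.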